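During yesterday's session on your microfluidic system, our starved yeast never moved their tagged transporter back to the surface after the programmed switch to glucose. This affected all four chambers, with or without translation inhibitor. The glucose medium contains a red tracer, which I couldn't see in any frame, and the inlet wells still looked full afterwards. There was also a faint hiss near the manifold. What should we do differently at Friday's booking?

The glucose almost certainly never reached your cells. The missing tracer, full wells and hiss point to a pressure leak at the manifold seal. Before Friday's run:

- Clean and dry the gasket and plate rim, check for nicks, and reseal on a fresh plate without overfilling the wells.
- If it still hisses, reseat the tubing connections, then ask the facility for a spare gasket or manifold.
- Confirm that the program pressurizes the glucose wells.
- Test the switch before loading cells. Tracer should arrive within a few minutes, and imaging a drop of the medium will verify your red channel. Flush thoroughly afterwards so the cells stay starved.

Bring a concanavalin A coated dish too, so you can add glucose by hand as a positive control and fallback.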